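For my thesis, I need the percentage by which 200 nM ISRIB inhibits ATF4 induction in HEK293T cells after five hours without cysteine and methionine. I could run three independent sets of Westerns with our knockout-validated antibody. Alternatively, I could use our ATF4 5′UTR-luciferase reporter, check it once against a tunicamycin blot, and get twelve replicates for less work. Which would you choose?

People usually distrust ATF4 antibodies first, but knockout validation answers that objection.

The larger issue is that your second option gains its replicates by measuring something else, whose accuracy is checked only under another treatment. Replication shrinks random error and leaves bias untouched. If luciferase and ATF4 part company during starvation, twelve wells will just make you more confident of the wrong percentage.

They do part company, and the reporter errs toward too much inhibition. Both signals are essentially blocked under tunicamycin. Without cysteine and methionine, though, ISRIB can take the modest reporter response right down to baseline while the endogenous band drops only some of the way. Possibly the reporter has too little range to reveal the remainder. You might write "100%" for a partial effect.

Choose the Westerns. Load fed and starved samples with and without ISRIB, plus tunicamycin with and without ISRIB as the benchmark for complete suppression. Subtract the starved-plus-drug signal from the starved signal, divide by starved minus fed, and multiply by 100, provided that the denominator is well above your replicate noise. If you also want reporter data, collect them at the same five hours and present them separately, with their fold induction. The percentage you quote for ATF4 should come from the bands.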